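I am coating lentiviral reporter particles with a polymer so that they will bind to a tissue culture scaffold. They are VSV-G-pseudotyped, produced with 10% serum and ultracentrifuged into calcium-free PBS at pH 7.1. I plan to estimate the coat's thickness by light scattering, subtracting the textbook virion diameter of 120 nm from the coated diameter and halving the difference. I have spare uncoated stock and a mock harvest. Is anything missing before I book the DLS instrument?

You need a measured baseline, because your uncoated stock may already peak at 400-500 nm. Once serum protein is scarce, these virions can bind one another in plain PBS. Your subtraction would turn those clusters into a coat well over 100 nm thick.

First, record correlation curves and histograms for the unfiltered stock, buffer and identically processed mock, holding attenuation and measurement position constant.

Next, make undiluted and tenfold diluted aliquots and add increasing serum, up to 10%, with the pH under 7.4. The amount of serum per virion is what counts, so the diluted series should disperse more readily. Look for the large peak giving way to one around 60-100 nm.

Serum contributes a signal in that region too. Verify dispersal by showing that scattering survives passage through a 0.2 µm filter, and check that anti-VSV-G beads deplete the large peak from untreated stock.

If clusters are present, do not report thickness by subtraction. Serum may also interact with your polymer, and evidence for coated particles is lacking, so examine individual particles by electron microscopy.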